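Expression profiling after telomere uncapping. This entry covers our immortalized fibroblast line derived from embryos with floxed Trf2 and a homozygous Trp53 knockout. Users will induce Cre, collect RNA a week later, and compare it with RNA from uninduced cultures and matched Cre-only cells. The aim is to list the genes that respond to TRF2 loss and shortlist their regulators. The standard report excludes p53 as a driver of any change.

1. Read the genotype in the line record, since it determines what you can exclude. Ruling out p53 is unsafe when the only ground is SV40 large T. Mouse fibroblasts immortalized that way still raise Cdkn1a and the p53 target set after TRF2 deletion, possibly through p53 that escapes inhibition. In this line both Trp53 copies are knocked out, so there is no p53 protein for damage to activate.

2. Induce Cre and confirm the loss of TRF2 at harvest, because incomplete deletion dilutes the expression changes.

3. Compare the deleted cells with both sets of controls, so that the effects of Cre or its inducer are not credited to uncapping.

4. Run the usual differential expression analysis. No preliminary test of p53 activity is needed, as the genotype settles that question.

5. Keep any familiar p53 targets that appear among the hits. Genes such as Cdkn1a have other regulators, and a rise in these cells must come from one of those.

6. Exclude p53 from the shortlist and report the changes as p53-independent.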